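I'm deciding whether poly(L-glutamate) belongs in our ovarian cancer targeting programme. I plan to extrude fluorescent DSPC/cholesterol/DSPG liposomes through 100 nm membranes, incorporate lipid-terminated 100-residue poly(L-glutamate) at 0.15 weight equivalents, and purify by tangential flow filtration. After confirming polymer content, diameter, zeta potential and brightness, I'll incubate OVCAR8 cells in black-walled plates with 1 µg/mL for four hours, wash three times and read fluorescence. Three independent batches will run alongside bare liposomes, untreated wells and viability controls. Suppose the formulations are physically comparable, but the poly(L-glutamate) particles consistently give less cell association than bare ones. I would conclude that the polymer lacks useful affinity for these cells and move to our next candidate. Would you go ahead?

We should ask what could lower the signal even if the polymer can bind these cells. Dye quenching or polymer loss during filtration could, but the brightness and content checks cover both. Viability controls address toxicity, and comparable size and zeta potential argue against aggregation or a gross charge difference. Bare liposomes might stick more to the plastic, although a well-covered, washed well should limit that contribution.

The lipid anchor deserves more thought, because it also decides how the polymer is presented. We are tying each negatively charged chain by one end to a membrane already made negative by DSPG. The chains should be repelled from the surface and from each other, extending into solution as a hydrated, mobile layer. Such a layer can act rather like PEG, reducing the protein adsorption and membrane contact that give bare liposomes their background association. We could therefore see a lower signal whenever shielding outweighs binding, and none of the physical checks would flag it.

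Now imagine the same polymer adsorbed onto a cationic underlayer. It lies in loops and flat stretches, offering dense patches of glutamate that could engage several cell-surface sites together. Individually weak contacts could then add up to strong attachment. Your result would count against the end-tethered formulation at this loading, but it would leave that presentation untested.

I would go ahead with one addition before dropping the candidate: a layered comparison, in which we coat the same liposomes with poly(L-arginine) and then with either untethered poly(L-glutamate) or a control polyanion such as polyacrylate, at similar size and negative charge. The control helps separate glutamate-dependent binding from effects of the underlayer. If poly(L-glutamate) shows no advantage there either, moving on is reasonable. I am fairly confident that the present design risks a false rejection, though less sure that layering will deliver useful targeting.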